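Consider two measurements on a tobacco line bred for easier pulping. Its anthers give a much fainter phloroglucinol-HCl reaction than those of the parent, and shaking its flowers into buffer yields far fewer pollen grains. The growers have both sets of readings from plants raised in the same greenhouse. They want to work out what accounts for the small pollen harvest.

Shed pollen equals grains formed, times the fraction surviving, times the fraction released. A low product cannot identify which factor fell. Staining measures none of them, since it chiefly reflects coniferaldehyde residues. Thus colour and survival can plummet while lignin autofluorescence and opening remain normal. Genetic rescue could restore each independently.

It follows that even "likely indehiscent" requires direct observation. Compare staged sections and Alexander-stained intact anthers from at least three plants per line. Late or absent opening with pollen inside implicates release. Normal opening with green, collapsed grains implicates survival.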